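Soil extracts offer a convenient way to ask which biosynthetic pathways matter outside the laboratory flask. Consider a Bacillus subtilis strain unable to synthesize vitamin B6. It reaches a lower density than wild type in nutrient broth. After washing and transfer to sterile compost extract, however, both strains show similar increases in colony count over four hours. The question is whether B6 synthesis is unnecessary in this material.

These counts establish only that broth-grown cells showed no defect within four hours. The active form of B6 stays with its enzymes through washing and is used repeatedly. An amount that restricts growth in broth may still cover several divisions under the different demands of compost extract.

A sound test begins with cells that have little to spare.

1. Verify the B6 requirement in defined medium, and identify a concentration that reduces yield while maintaining viability.
2. Culture each strain at this concentration and with excess B6.
3. Transfer every culture into plain and B6-supplemented extract, calibrating the supplement independently.
4. Sample over many generations, expressing growth as log2(final count/initial count).

When only the B6-limited mutant fails and the supplement repairs the defect, stored vitamin probably accounted for the original growth. When supplementation does not help, consider starvation injury, poor uptake, or a separate function for a pathway intermediate. When the limited mutant continues to match wild type, the deleted step is unnecessary in the extract. This procedure is extrapolated from another species and cofactor, so its concentrations must be established locally.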